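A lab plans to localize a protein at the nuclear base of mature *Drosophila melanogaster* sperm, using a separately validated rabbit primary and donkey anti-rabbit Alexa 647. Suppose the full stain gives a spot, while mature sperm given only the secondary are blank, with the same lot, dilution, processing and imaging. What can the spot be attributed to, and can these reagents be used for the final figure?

The spot equals primary-dependent signal plus whatever appears without primary. With most goat and donkey IgG conjugates, including other Alexa 647 ones, that second term mimics a centriole in mature fly sperm, which normally calls for a chicken IgY or alpaca VHH secondary. Controls read on younger cells can miss it.

Here, however, the term is measured on mature sperm under matching conditions, and it is nil. This conjugate is one of the occasional clean ones, so the spot depends on the validated primary. Keep the donkey secondary and make the figure.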